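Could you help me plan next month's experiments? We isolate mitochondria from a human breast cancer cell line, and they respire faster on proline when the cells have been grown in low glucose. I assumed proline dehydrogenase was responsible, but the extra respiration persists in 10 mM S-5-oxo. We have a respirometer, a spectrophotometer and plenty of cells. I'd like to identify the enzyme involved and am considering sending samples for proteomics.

Hold off on proteomics until you have tried tetrahydro-2-furoic acid (THFA). Respiration can resist S-5-oxo and still run through proline dehydrogenase. Mouse kidney mitochondria behave that way at your dose, while liver mitochondria respond, and THFA inhibits both. That evidence is limited to one laboratory, so your human line needs its own checks.

1. Do the decisive titration first. Supply only 5 mM proline and 2 mM ADP, and measure respiration at 0, 2, 5 and 10 mM THFA.
2. If you retest S-5-oxo, run mouse liver mitochondria alongside to show that your stock works.
3. Compare the inhibitors directly at matched doses. Incubate 0.25 mg mitochondria for 30 minutes at 25 °C in 50 mM phosphate, pH 7.4, containing 10 µg alamethicin, 1 µM cytochrome c and 10 mM proline.
4. Add 0.5 volume of 10% trichloroacetic acid and 0.1 volume of fresh 0.1 M 2-aminobenzaldehyde in 40% ethanol. Wait 30 minutes and read at 440 nm against a proline-free blank. Product in mM is absorbance ÷ (2.58 × path length in cm).

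If THFA suppresses both the extra respiration and product formation, your original assumption is supported.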